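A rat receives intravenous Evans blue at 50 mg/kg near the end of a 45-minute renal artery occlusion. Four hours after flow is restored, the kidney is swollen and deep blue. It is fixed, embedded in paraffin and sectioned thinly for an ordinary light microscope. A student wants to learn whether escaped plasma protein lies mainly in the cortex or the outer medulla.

**Will counting blue tubules settle this?**

No. The organ's color shows gross leak, but leaked dye can be invisible in thin brightfield sections, so colorless tubules may hold abundant albumin.

**What should the student count?**

The student should immunostain for albumin and calculate each zone's percentage of tubules with luminal or diffuse cytoplasmic signal, leaving out vessels and small reabsorption droplets.

**What does blue on an unstained slide mean?**

Blue red cells mark blood that entered after the injection, so they trace where the kidney was reperfused.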